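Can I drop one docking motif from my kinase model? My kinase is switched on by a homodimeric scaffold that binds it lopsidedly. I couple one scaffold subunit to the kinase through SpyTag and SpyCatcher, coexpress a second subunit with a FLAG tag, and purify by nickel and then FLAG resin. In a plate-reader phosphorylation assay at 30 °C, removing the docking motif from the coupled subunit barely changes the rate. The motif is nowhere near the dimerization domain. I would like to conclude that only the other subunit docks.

**Best answer**

Purifying through two tags tells you what a complex contained when it was captured, whereas the plate reader reports on whatever is in the well later. Kinase contacts may help keep your scaffold subunits together. Removing the motif can therefore release the FLAG subunit even with the dimerization domain untouched. That subunit is wild type, and its homodimers may activate the kinase from solution. An essential motif could give exactly your result.

Here is how to find out.

1. Prepare the wild type, each single deletion and the double deletion. Add kinase alone and uncoupled kinase-scaffold mixtures as controls.
2. Examine early and late FLAG fractions on a gel. Dimers with two FLAG tags tend to elute later, so surplus FLAG subunit there is a warning. Keep only early, stoichiometric fractions.
3. Gel-filter cold and assay promptly. Cold seems to help, but cleaned material can separate again.
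4. Above all, run each construct on size exclusion with multiangle light scattering at 30 °C, ideally in kinase buffer. Look for free scaffold dimer and material near twice the expected mass. A sound wild type cannot vouch for a mutant.
5. Compare binding and turnover with the controls. Be suspicious if the assays disagree, or if your mutant resembles the uncoupled wild-type mixture more than the coupled complex.
6. Assign roles using only constructs that remain one species of the correct mass. An unstable construct gives the rate of a mixture, and even a low rate could simply reflect disassembly.

Finding free dimer would not prove that it supplies the activity. Such rescue is an inference, and its size will depend on the system. Test its plausibility by titrating wild-type scaffold into the double deletion. If both single mutants stay intact without swapping subunits, you can compare their rates directly.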